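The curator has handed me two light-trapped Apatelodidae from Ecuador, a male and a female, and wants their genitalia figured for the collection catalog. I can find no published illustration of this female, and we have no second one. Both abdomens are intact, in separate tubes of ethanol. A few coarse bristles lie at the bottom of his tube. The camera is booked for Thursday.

Those bristles make me wonder whether he sheds genital setae. In Mimallonidae, apparently male setae can lodge in pouches beside the female's papillae anales, and merely extending her can drive most of them out. The evidence is slight, and I don't know that it applies to this family, but my habit of cleaning first could erase my only chance to find out.

I'll start by photographing his valve bases and the shed bristles. She gets her own tools and, after maceration, a fresh dish of dilute ethanol. **I must take publishable dorsal and ventral stacks while her tip is still withdrawn, before any brushing or flushing.** If I see pouches, I'll note how full each is, using her left and right.

Next I'll ease the segments out, put whatever escapes into one vial per side, and repeat both views to see whether anything was lost. I'll compare the length, thickness and shape of recovered setae with his and hers, and check the pouch lining for sockets. A match would only suggest transfer. If neither pouches nor lodged material turn up, I'll clean and stain as usual.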